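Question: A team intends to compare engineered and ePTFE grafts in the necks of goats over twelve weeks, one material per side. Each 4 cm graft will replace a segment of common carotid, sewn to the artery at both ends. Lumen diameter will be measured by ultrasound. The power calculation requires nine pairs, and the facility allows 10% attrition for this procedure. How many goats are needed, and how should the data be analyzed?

Model answer: Operating bilaterally can raise losses if it obstructs both of an organ's drains. Carotid-to-jugular grafts of either material can do this in goats, causing brain edema in about a month. Reports conflict, so with those shunts one prefers a single graft and checks both veins by imaging.

That complication depends on stenosis near a venous anastomosis. These grafts run from artery to artery, so neither jugular is sewn or receives arterial flow. There is no reason to import an allowance for venous losses or to abandon pairing.

Enroll 9/(1 − 0.10), or ten goats, randomize which side receives each material, and analyze the within-animal differences in diameter.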